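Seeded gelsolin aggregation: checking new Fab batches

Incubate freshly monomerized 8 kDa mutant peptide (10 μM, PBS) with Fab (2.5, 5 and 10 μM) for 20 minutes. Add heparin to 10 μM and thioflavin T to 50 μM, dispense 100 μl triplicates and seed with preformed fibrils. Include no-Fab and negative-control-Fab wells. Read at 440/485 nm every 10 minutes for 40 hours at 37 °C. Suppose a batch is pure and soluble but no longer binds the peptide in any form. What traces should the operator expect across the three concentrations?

The three concentrations provide 0.25, 0.5 and 1 Fab per peptide. An active batch could sequester a substantial share of the monomer or cap the much scarcer fibril ends. A batch that binds no form of the peptide can do neither, so any remaining effect must be indirect.

Interference with the dye is one route. Thioflavin T at 50 μM exceeds the highest Fab concentration fivefold, so even tight binding of one dye per Fab would leave 40 μM for fibrils made from only 10 μM peptide. Folded, soluble Fab is unlikely to bind even that much, and it absorbs essentially no light at 440 or 485 nm. Appreciable false inhibition by this route is improbable.

Depletion of heparin is another, since heparin promotes aggregation and is only equimolar with the top Fab dose. Assuming chains of roughly 15 kDa, however, 10 μM heparin supplies about 250 μM disaccharide units, enough for several protein sites per chain. An ordinary Fab binds heparin weakly at the salt concentration of PBS, so most sites should remain available. The total Fab, at most about 0.5 mg/ml, is also roughly a hundredfold too dilute for substantial crowding.

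Evaporation from 100 μl over 40 hours at 37 °C could distort the curves in an open plate, but normal sealing limits it, and it would not track Fab dose.

The operator should therefore expect all three traces to overlay the no-Fab and negative-control-Fab traces within well-to-well scatter. Each should show the usual seeded rise, with little or no lag, a similar half-time and a similar plateau as monomer runs out. There should be no dose-dependent delay or suppression, and the batch would correctly be identified as inactive.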